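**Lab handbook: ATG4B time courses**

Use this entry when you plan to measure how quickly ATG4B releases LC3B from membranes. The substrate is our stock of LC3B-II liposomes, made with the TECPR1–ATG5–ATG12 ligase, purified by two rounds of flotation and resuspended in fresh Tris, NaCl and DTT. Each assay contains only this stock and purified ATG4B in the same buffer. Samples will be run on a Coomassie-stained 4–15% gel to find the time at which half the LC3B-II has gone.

The usual readout treats the whole fast band as LC3B-II, which overcounts in TECPR1 conjugation mixtures because ATG7 and ATP make a soluble form that runs alongside it. Here, flotation has removed the soluble protein, and the assay has no ATG7 or ATP to make more. Ordinary band shift is therefore the right readout.

1. Take a sample before adding ATG4B, so that you have the starting proportion of LC3B-II.
2. Add the protease and withdraw equal aliquots at timed intervals. Heat each immediately in SDS sample buffer to stop cleavage at a known time.
3. Load the aliquots whole and stain the gel. Released LC3B moves to the slower LC3B-I position, so each lane shows both substrate and product.
4. Calculate f = fast band / (fast band + slow band). Using a ratio within each lane allows for small loading differences.
5. Divide each f by its starting value to put all runs on one scale. Plot this against time, and report the time at which it reaches 0.5.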